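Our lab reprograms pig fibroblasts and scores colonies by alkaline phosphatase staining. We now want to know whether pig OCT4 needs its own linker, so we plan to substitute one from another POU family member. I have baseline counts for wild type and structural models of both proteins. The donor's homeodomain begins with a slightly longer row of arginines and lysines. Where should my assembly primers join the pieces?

Most people would count backward from a conserved position and trade equally long pieces. Here that can carry over a basic residue from the donor's cluster, making a useful linker look essential.

Start after the upstream domain's last structurally equivalent residue. Downstream, pair the two complete basic runs end to end, leaving a gap inside the shorter. Join the last donor residue before its run to the first residue of OCT4's run, and let the length change. The supporting evidence is from mouse, so also test the version retaining the extra residue, alongside wild type at comparable expression.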